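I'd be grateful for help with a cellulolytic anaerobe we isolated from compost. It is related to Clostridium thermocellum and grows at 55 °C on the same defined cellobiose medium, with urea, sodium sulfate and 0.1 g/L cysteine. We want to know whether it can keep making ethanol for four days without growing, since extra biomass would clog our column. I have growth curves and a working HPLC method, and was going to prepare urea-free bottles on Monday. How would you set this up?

I wouldn't judge the isolate on urea-free bottles alone. Nitrogen-starved C. thermocellum stalls after about a day, leaving roughly half its cellobiose, possibly because enzymes that form pyruvate need ammonium. Your organism may differ, so pilot sulfur limitation alongside your design.

For those bottles, keep the urea, drop the sodium sulfate and use 0.01 g/L cysteine. Exchange other bulk sulfates for chlorides, add no sulfide and remove oxygen carefully. Inoculate anaerobically washed cells to an OD600 of 0.6 to 0.7. Add a complete-medium control to show normal growth and a sulfur-limited, sugar-free control to reveal products from reserves.

Expect about one doubling if the isolate behaves like its relative, and count only samples from the plateau onward. Follow cellobiose, glucose, ethanol, acetate and lactate. Subtract half the moles of glucose released from the moles of cellobiose consumed, and use that figure for yields and rates. Work out rates for successive intervals, as they may fade quickly at 55 °C.

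Adopt the recipe only if growth stops while fermentation carries on past the first day.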